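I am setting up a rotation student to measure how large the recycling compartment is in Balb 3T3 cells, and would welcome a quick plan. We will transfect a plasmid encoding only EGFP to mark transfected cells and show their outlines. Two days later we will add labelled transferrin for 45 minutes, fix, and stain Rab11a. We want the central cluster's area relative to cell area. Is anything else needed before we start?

Your design is fine. The central compartment disappears when these fibroblasts express a PI3P-binding probe such as 2xFYVE or the p40phox PX domain. Your plasmid encodes EGFP alone, which does not bind that lipid and leaves the Rab11a cluster intact, so no special probe validation is called for.

Have the student collect confocal stacks through the full cell depth, since the cluster can sit under the nucleus. Keep acquisition settings and thresholds constant, outline each cell from its EGFP signal, and divide the projected cluster area by the cell area. Start with the transfection as planned.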